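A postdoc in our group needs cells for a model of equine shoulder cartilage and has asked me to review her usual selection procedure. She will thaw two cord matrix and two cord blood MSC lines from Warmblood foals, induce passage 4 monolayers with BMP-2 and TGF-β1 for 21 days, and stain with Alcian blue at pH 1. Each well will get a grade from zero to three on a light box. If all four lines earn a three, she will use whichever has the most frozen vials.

Most people would start by grading blueness, but here a tie would conceal the difference she cares about. Equine cord matrix and cord blood monolayers look comparably blue, yet in 3D cord blood cells make abundant cartilage matrix and cord matrix cells make little. Under her conditions, the dye is intracellular in cord matrix cultures and extracellular in cord blood cultures, which a light box will not reveal. The essential revision is to make the selection in 3D.

1. Keep the planned plates and add uninduced wells. Code them, inspect at 20× with phase contrast, and record where the blue lies. Do not discard a line on this observation, since intracellular stain may be a cord matrix trait unrelated to capacity.

2. For every line, seed 500,000 cells in 20 µl onto each 5 × 2 mm type I/III collagen sponge. Leave the sponges for 1 hour at 37 °C.

3. Induce for 28 days at 21% oxygen in incomplete chondrogenic medium containing 50 ng/ml BMP-2 and 10 ng/ml TGF-β1. Maintain matching sponges without growth factors to show what each line does unprompted.

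4. Stain sections with safranin O, assess type II collagen protein, and measure Col2a1, Acan and Sox9 mRNA. Culture in 3D clearly separates these sources, whatever the reason for their monolayer patterns.

5. Assess type I collagen and stain with alizarin red, so that fibrous or mineralized tissue is recognized.

If she wants an earlier indication, she can compare Col2a1 and Sox9 before induction, using one shared calibrator for all four lines. Both are higher in cord blood cells, although their ability to predict an individual line's performance is untested.

She should expect the cord blood lines to lead, and build the shoulder model with the line whose sponges contain the most matrix positive for safranin O and type II collagen, even if it has the fewest vials.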